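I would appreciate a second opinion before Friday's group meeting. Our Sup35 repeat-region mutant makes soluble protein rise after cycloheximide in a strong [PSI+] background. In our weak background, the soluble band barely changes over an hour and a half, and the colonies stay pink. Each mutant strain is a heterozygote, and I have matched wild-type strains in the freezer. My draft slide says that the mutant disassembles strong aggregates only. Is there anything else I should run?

Thaw those wild-type strains and hold the slide. Each variant has its own baseline. Readily fragmented aggregates may leave soluble Sup35 level after translation stops, whereas weak ones capture more than they release and deplete it. Your mutant could be acting in both backgrounds, producing a rise in one and erasing a fall in the other.

For each variant, start five or more cultures of both genotypes. Take a log-phase sample, then incubate one half with cycloheximide and the other with cycloheximide plus 3 mM guanidine hydrochloride for about 100 minutes. Express each final soluble signal as a fraction of its starting value.

Within the weak background, test whether that fraction is higher for the mutant than for wild type. Then test whether guanidine makes the mutant's pool fall again, using the treated wild type to gauge general drug effects. If both hold, you have evidence for enhanced Hsp104-dependent resubilization even with a fraction near 1. Apply the same comparisons to the strong variant.

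Pink colonies do not contradict this, because release can occur without curing. If the result is negative, raise the mutant dose before claiming specificity.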